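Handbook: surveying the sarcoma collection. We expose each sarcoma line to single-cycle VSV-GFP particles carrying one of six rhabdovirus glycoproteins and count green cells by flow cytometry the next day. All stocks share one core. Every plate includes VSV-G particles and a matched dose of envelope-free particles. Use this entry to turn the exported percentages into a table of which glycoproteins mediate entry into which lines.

1. Run every glycoprotein even where VSV-G fails, because a line may block only VSV-G-mediated entry and admit another envelope efficiently.
2. Keep any line in which any envelope reproducibly exceeds its envelope-free wells. Even a test glycoprotein's signal shows that the shared core works there.
3. Report each envelope separately, without dividing by VSV-G. Poor VSV-G entry would inflate every other score for that line.
4. Mark lines with no signal from anything as unresolved, because locating their block takes an independent entry assay.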